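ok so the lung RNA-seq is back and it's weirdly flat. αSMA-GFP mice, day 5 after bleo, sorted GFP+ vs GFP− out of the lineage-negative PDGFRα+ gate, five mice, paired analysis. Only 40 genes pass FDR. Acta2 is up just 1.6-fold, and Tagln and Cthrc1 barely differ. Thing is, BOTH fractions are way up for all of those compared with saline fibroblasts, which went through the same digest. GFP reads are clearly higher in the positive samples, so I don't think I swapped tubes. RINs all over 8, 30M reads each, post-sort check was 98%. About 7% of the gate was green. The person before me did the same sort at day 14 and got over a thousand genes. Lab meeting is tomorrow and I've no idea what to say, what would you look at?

My best bet is that your GFP-negative fraction is full of activated fibroblasts that aren't green yet. The reporter can trail αSMA protein by days, so at day 5 the green cells may be genuine but only a minority of the activated ones. That would explain why both fractions are well above saline, and why the sort worked at day 14, once GFP had presumably caught up. The 98% purity only tells you that you separated by colour.

The next possibility is that the transgene is silent in many activated cells, especially if the colony has drifted since your predecessor's sort. Your PDGFRα gate could also contribute, because the most activated fibroblasts can turn that receptor down and fall outside it.

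Tonight, make a PCA and plot Acta2, Tagln, Cthrc1, Postn and Col1a1 per mouse across all three groups, alongside resting markers such as Npnt and Inmt. I'd expect both bleo fractions to sit together, away from saline. Compare each with saline and plot the fold changes against each other, noting any batch difference. Also check your FCS files for green, PDGFRα-low cells, and widen that gate next time if they're there.

Lag varies with tissue and timing, so it needs checking in your lungs. The quickest bench test is to cytospin freshly sorted negatives and stain for αSMA, with saline cells as the control. Many positives would confirm that the reporter is missing activated cells. Then stain day 5 and day 14 sections for αSMA and GFP. A mismatch that closes by day 14 favours lag, while one that persists favours silencing.

If you need αSMA-positive versus negative cells at day 5, fix and sort on intracellular αSMA, keeping green cells out of the negative fraction. Use RNase inhibitors and a fixation-compatible library prep, and pilot the RNA quality. Otherwise, I'd compare total fibroblasts from bleo and saline mice, or use single-cell RNA-seq to separate activation states. You could also sort on GFP on a later day when staining shows agreement, though the biology will differ. More mice or a tighter GFP gate are unlikely to help much.

Tomorrow you could say, "At day 5, both fractions show activation, and GFP barely distinguishes them. I suspect reporter lag and will test that by staining. The comparison with saline should still give us the early injury response."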